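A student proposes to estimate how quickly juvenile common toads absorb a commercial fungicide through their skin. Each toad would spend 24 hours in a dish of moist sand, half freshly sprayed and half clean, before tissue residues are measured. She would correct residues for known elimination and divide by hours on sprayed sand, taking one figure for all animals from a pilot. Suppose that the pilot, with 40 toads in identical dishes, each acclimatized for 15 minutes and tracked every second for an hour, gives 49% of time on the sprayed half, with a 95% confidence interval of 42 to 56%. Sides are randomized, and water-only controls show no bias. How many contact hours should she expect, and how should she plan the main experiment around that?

Direct extrapolation gives 11.8 contact hours, with an interval of about 10 to 13.5. Whether that holds depends on what a toad does over the whole day.

A freshly handled animal enters an unfamiliar dish and is observed between minutes 15 and 75. It is probably exploring or trying to escape, crossing both halves regardless of their coating. Side bias is excluded by randomization and the water controls, and tracking every second leaves little measurement error. Neither shows that this hour represents the rest.

Later the toad settles and presses its permeable pelvic skin against the sand. Toads are known to sample substrate chemistry through their skin when taking up water, and any irritation has now had time to develop. Avoidance could therefore emerge only after the pilot ends. For illustration, two hours of indifference followed by 22 hours with a quarter spent on sprayed sand would give 6.5 contact hours. Dividing by 11.8 would understate uptake by about 45%. Sedation could instead strand animals on the spray, although avoidance seems more plausible.

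Individuals also differ. The pilot interval implies a standard deviation near 22 percentage points, and long rests could prevent those differences from averaging out. A toad leaving the sprayed half carries contaminated grains, so absorption may continue on the clean side. By sampling time, fungicide absorbed early has undergone more elimination than fungicide absorbed late, which means even correct total hours would not fix the correction. Finally, anything still on the skin enters the extract as though absorbed.

Fewer than twelve hours is the better bet, held with moderate confidence, but the pilot supports no dependable figure for a full day. Since the question concerns absorption, the choice of substrate is unnecessary. The main experiment should use uniformly sprayed sand at a tolerated dose, with each toad rinsed before extraction. Contact is then 24 hours by design, and the elimination correction applies to a known, continuous exposure.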